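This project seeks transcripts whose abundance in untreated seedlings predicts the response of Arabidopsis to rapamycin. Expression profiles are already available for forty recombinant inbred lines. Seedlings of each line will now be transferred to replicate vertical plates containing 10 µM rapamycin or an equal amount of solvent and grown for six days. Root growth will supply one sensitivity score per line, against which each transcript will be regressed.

Every regression depends on the score covering a period when the drug is active. Rapamycin's effect on plate-grown roots can be gone after one or two days, with precipitation a suspected cause. A response lasting two days would appear at roughly a third of its size in a six-day score. Such a score would also mix strength of inhibition with duration, so transcripts could be linked to the wrong trait.

We will therefore build the score as follows.

1. Record tip positions on the plate backs at transfer and once every 24 hours.
2. Measure each day's new growth, and divide each line's treated mean by its own solvent mean for that day.
3. Examine these ratios in a pilot, because support for fading is slim and comes from wild-type plants.
4. Fix a common window before consulting the expression data. If ratios return towards 1, keep only the early inhibited days. If inhibition is steady, keep the whole period.
5. Calculate sensitivity as log(mean control growth / mean treated growth) within that window, estimating uncertainty from replicate plates.

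This score will enter the regressions. Time to recovery will be reported as a separate trait.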